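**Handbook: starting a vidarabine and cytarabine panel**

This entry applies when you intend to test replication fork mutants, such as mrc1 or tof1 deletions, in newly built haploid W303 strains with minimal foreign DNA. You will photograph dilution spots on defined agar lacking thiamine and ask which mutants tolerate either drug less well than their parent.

1. Integrate human adenosine kinase and deoxycytidine kinase only. Native uptake suffices, so copying hENT1 from labelling strains adds a needless gene.
2. Titrate each drug from about 10 to 400 μM beside DMSO, because doses from four-gene strains may not transfer. Follow threefold spots of transgene-free cells, the parent and its Pol δ proofreading mutant for five days.
3. Blot for both kinases, since unequal amounts can resemble a fork defect.
4. Run the panel where the parent grows and the proofreading mutant struggles, adding a higher dose for subtler phenotypes.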